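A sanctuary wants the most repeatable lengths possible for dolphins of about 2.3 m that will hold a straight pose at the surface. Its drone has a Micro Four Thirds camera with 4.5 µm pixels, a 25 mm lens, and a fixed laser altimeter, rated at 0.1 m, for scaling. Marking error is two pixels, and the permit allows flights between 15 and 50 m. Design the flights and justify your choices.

Model answer. Two errors respond oppositely to one setting. With increasing distance, each pixel covers more of the subject, but a given ranging error matters proportionally less. The optimum lies where the two contributions are equal, so understating the ranging error places the instrument too close.

Here they balance at H = √(Lfs/(kp)), with L the animal's length, f the focal length, s the height error, k the marking error in pixels and p the pixel pitch, all lengths being in metres. Inserting the rated 0.1 m gives 25 m. However, that rating leaves out tilt and faulty readings over water, and flying there would sacrifice precision.

Effective height error is probably 0.3–0.4 m, a figure inferred from scatter in lengths. Using 0.35 m gives 47 m. Flights should therefore start near 45 m, where the spread should be a third to a half of that at 16 m, with little change in mean accuracy.

To refine this, photograph a known floating target in separate hovers at several heights, calibrating the lens, correcting for tilt and smoothing the altimeter log. Fit the relative standard deviation, CV, to CV² = (s/H)² + (kpH/(fL))² + c², estimating both s and the height-independent term c. Recalculate H with the fitted s, stay within 50 m, and verify bias, spread and landmark visibility on new flights.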